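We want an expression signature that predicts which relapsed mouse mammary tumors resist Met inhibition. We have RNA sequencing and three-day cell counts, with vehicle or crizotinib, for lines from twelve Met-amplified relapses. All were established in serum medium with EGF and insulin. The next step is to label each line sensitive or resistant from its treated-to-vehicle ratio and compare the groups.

Consider what generates that ratio. Let b be Met-independent doublings, m the extra doublings from full Met signaling, a the fraction of that signaling achieved, and f the fraction blocked by drug. Ignoring death:

Vehicle doublings = b + am

Treated doublings = b + am(1 − f)

Treated count/vehicle count = 2^(−amf)

The ratio approaches one when either f or a approaches zero. Amplified Met can still need its ligand, hepatocyte growth factor (HGF), which serum, EGF and insulin may not replace. Your signature could therefore describe ligand starvation.

To separate these explanations, raise a. Rederive lines with 250 ng/mL HGF from first plating, keeping unsupplemented cultures alongside, and confirm by qPCR that they retain the tumor's amplification. Test vehicle and 500 nM crizotinib for three days, each with and without HGF. Calculate doublings as log2(final count/starting count). At matched HGF, vehicle minus treated doublings estimates amf. Assign labels only where vehicle cells grew.

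Evidence for HGF dependence is thin and varies between laboratories, so compare each line's two vehicle arms before building the signature.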